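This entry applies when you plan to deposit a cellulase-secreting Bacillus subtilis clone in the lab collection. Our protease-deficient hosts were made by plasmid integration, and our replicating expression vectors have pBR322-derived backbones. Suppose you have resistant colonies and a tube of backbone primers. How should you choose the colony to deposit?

A backbone band alone could put a plasmid-free clone in the freezer, because these hosts can carry E. coli vector DNA in their chromosomes.

1. Test your primers on untransformed cells. Replace any that give a band, since they cannot prove transformation.
2. Compare the host's construction records with your vector, because shared sequence may permit integration, leaving resistance without free plasmid.
3. If they overlap, miniprep several lysozyme-treated clones, since even a cellulase band cannot locate the gene.
4. Run uncut and digested samples beside the original vector. Deposit a clone showing free plasmid and every expected fragment.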